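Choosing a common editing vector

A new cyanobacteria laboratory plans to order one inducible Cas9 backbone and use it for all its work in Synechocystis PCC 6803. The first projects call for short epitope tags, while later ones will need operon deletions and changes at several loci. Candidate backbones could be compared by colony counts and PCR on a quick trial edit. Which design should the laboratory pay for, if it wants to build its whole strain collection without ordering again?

Choose for the hardest edit planned. Limiting leak with a degradation tag leaves Cas9 able to pass an easy trial, yet it rarely edits anything when given three targets, probably because induction yields too little enzyme. The more versatile backbone expresses untagged Cas9 from Ptrc, with its full leader and theophylline riboswitch B. Even this gives few complete triple edits, so budget for screening. Select without inducer, plate fresh colonies on 0.25 mM theophylline, and genotype green colonies after 10–14 days. Accept strains on loss of the wild-type allele, however many cells die.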